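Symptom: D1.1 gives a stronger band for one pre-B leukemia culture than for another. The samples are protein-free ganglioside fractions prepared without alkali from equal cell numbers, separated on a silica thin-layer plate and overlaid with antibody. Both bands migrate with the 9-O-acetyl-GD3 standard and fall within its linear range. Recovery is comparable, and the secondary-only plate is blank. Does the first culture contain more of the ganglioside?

Yes, the ordinary reading applies. D1.1 becomes ambiguous in lysates and on whole cells, because it also detects numerous proteins, including a band near 100 kDa attributed to sialylated nucleolin and another near 75 kDa. Your fractions contain no protein, and the signal migrates with the authentic lipid, so those proteins cannot explain the difference.

Measure each band by densitometry, subtract the local plate background and convert to an amount using the standard curve. Repeat with independent cultures and report 9-O-acetyl-GD3 per million cells.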